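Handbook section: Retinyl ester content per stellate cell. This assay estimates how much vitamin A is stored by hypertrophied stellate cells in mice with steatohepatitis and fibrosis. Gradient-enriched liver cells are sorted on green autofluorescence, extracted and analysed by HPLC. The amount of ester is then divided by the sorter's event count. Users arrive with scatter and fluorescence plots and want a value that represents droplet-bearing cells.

Green events arise both from cells with discrete droplets and from opaque, diffusely glowing cells. Extraction pools them indistinguishably.

1. Put side scatter on a linear scale, ideally using 561 nm light, to resolve medium from high scatter.
2. Exclude the high band and collect the medium one, because the most granular cells mostly emerge opaque.
3. Confirm this cutoff microscopically, since it is established only for one diet model and sorter.
4. Report the intact fraction beside each HPLC value. Expect roughly half, so the value still describes a mixture.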